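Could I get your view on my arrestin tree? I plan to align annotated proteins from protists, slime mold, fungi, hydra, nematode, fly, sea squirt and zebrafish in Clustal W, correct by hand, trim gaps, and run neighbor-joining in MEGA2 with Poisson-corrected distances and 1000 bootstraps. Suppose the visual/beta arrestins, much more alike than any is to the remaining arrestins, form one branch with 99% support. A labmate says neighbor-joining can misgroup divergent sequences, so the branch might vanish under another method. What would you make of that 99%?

The bootstrap responds to how consistently your alignment columns support a split under your chosen method, so a systematic bias can also score 99%. Your labmate's concern is reasonable in principle, because Poisson correction ignores rate variation among sites and underestimates long distances. Fast-evolving sequences can then attract each other, leaving slow ones together.

But consider what you would see if the visual/beta group weren't real. You would expect some members to show affinities with outside sequences, or the gap between the group and the rest to be small. Instead, they are all much closer to one another than to anything else. Producing that artificially would take extreme rate differences, and it is far more simply explained by shared ancestry. Alignment choices and hand trimming could shift weakly supported nodes, but are unlikely to create so large a separation.

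I would take the 99% as strong support for a distinct visual/beta group and expect it to survive maximum likelihood with rate variation. Your labmate's warning applies mainly to the deep branching among the remaining arrestins. Since the tree is unrooted, calling the group a clade also assumes that the root lies outside it.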